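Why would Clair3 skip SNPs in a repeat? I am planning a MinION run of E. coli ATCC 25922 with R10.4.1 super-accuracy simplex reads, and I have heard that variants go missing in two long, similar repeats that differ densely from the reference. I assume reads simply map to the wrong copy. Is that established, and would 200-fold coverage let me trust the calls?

Clair3 and most other callers do miss those SNPs, even at high depth, and the sites show mixed bases. Misplaced reads are the likely cause, though handling of secondary alignments or haploid calls could also be responsible.

Either way, count bases using only primary alignments extending well into unique flanks, which identify the copy. Accept a copy as identical if ample anchored reads match along its entire length as consistently as single-copy reads do. If they disagree or are sparse, mark it unresolved and run Medaka with your basecaller's matching model, which recovers the variants missed in this pair.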